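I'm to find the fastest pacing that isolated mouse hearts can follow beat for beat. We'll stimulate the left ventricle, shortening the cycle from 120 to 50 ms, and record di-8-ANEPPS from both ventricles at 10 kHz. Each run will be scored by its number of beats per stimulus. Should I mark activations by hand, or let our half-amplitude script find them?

The script credits all the light at a site to the wall facing the detector. Whenever a measurement also takes in something adjacent, the neighbour's behaviour gets recorded as the target's. Here the septum probably shows through the thin right ventricle, where upstrokes often have a slow second phase during left ventricular pacing. That makes half-amplitude times about 2 ms late. If I wanted a delay between ventricles, I'd have to inspect the upstrokes and retime them by their derivative, which roughly halves the error.

But I'm only counting. A beat marked 2 ms late is still one beat, and with stimuli at least 50 ms apart, that shift won't assign it to the wrong one. The bias may well be present, but it can't change a score. I'll run the script as it stands.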